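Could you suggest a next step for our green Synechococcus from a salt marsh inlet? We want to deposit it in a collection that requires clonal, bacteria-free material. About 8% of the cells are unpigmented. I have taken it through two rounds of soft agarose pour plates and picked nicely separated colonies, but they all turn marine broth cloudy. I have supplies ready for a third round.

Bacteria can probably swim between colonies in soft agarose, so another round may disappoint you. Your strain may still need their chemical support, however.

Put live helpers, such as Henriciella, inside the agarose and keep your Synechococcus above them on a 0.2 µm filter. Spot 10 µL portions at 125 cells/mL. Above all, let the spots dry completely in a laminar flow hood, which strands the contaminants. Allow four to six weeks. An average near 1.25 colonies per spot, matching your input, supports single founders. Check your picks with broth and SYBR staining.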